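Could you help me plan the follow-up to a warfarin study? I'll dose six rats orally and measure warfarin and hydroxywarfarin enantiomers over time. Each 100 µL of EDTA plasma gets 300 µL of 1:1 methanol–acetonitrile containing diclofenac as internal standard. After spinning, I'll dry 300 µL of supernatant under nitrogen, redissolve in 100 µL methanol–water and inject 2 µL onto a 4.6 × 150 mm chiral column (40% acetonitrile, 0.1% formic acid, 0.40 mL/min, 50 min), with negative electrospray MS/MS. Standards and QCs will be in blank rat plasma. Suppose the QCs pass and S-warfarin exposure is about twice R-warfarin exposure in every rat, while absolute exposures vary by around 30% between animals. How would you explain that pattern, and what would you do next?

If this result were wrong despite passing QCs, I'd first suspect something in the study rats' plasma that the blank plasma lacked. Precipitation leaves phospholipids behind, and diclofenac cannot correct suppression at another retention time. But inventing a twofold ratio would require something to halve the R signal or double the S signal across the time course in all six rats, while sparing the QCs. With only about 1.5 µL of plasma equivalent injected onto a long separation, I find that unlikely. Matrix differences could add some scatter, but 30% is ordinary for oral exposure.

Racemic QCs would also miss swapped peak assignments. However, rats generally clear R-warfarin faster than S-warfarin, opposite to humans, so the direction fits.

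Assuming a racemic dose, I'd read this as real stereoselective clearance, reflecting metabolism and protein binding, with animal differences affecting both enantiomers together. Next I'd compare their half-lives and hydroxywarfarin profiles within each rat, then measure unbound fractions and each enantiomer's metabolite formation in rat liver microsomes. An intravenous arm would separate clearance from bioavailability, and I'd expect the roughly twofold ratio to persist.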